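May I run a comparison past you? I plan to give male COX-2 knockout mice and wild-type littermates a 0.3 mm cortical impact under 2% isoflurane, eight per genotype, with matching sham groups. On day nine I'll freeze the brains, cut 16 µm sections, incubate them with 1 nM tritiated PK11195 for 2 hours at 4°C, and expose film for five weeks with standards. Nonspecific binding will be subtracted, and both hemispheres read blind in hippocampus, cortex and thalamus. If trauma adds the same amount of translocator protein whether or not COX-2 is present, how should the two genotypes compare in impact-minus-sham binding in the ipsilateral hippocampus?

I start with what the film measures. At 1 nM, PK11195 occupies only a fraction of the translocator protein, so specific binding depends on both the number of sites and their affinity. Equal added protein gives equal added binding provided that the occupied fraction is the same in both genotypes.

Could losing COX-2 change that fraction? It would have to alter the protein's affinity or leave a competing ligand in the tissue at an appreciable concentration. I see no good reason to expect either. The knockout does not change the translocator protein's sequence, and the sections sit in the same cold buffer for two hours, which dilutes soluble competitors. Differences in blood flow or barrier leakage don't affect delivery, because the tracer is applied directly to cut tissue. Isoflurane given nine days earlier will be long gone.

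Next I wonder about different baselines. Knockouts might start with more or less translocator protein, but subtracting each genotype's own sham removes that offset. It would matter if I expressed the result as a fold change, or if one group's signal saturated the film. Converting density to bound ligand using the standards handles the film's curvature, as long as the readings lie within their range.

Finally, I consider whether unequal tissue damage could distort the regional average, through cavitation or altered absorption of tritium's weak emissions. That would require a substantial structural difference between genotypes within the hippocampus. With an impact only 0.3 mm deep, I expect any tissue loss to be mainly cortical and this effect to be small.

So I would expect ipsilateral hippocampal binding to rise by about the same absolute amount over sham in knockouts and wild types. The difference between their impact-minus-sham values should be near zero, with no genotype-by-injury interaction beyond sampling variation.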